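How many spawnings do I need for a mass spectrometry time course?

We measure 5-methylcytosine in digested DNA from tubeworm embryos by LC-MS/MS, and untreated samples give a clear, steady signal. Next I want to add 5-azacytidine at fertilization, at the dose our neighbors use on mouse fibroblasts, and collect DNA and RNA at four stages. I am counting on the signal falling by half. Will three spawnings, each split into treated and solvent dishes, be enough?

Your signal falls only when embryos keep copying DNA while methylation maintenance fails. Cytidine analogs achieve this unreliably, even across related invertebrates. In the annelid Owenia, decitabine stops cleavage, 5-azacytidine harms without detectably demethylating, and zebularine removes a few percent. All three poison Nematostella embryos, which tolerate strong demethylation by GSK-3484862.

So first pilot several drugs against solvent, including zebularine (10–100 µM) and GSK-3484862 (5 µM, unproven in annelids). Measure methylation in at least three spawnings. Then budget roughly 8(s/d)² + 2 spawnings for 80% power, where d is the observed loss and s is the standard deviation of paired differences.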